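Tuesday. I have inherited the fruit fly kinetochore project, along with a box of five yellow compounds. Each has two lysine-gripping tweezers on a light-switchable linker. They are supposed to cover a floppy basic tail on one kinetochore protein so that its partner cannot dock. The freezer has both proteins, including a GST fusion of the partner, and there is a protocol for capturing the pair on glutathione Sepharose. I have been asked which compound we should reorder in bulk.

I could run that protocol tomorrow, but what would a strong prey band mean? Tweezers built like these can cling to the resin, leaving less in solution or gluing prey to it. I might discard good inhibitors and reorder the one that merely sticks least. I will mix bait-free beads with prey and each compound. If they stay yellow or retain extra prey, I lose the assay and keep the candidate.

For the decision itself, I want fluorescence anisotropy, so I must order a Cy5-labelled tail peptide now. I will start with 50 nM in PBS and titrate partner to a plateau for the uninhibited KD.

It is tempting to squirt compound into that finished cuvette, but a tight complex might not let go. Instead, fresh peptide gets compound first, at 20 µM for all five if they dissolve. I will prepare E at 520 nm and Z at 365 nm and run them separately. Then I titrate partner, with peptide and compound in its stock so that neither gets diluted. Since order only matters away from equilibrium, I need consistent waits and a drift check.

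My fit is r = r0 + (rmax − r0)[S − √(S² − 4Fx)]/(2F), where F is total peptide, x is total partner, S = F + x + KD, and r0 and rmax are the anisotropies with no partner and at saturation. I divide each apparent KD by the uninhibited one. The biggest repeatable ratio gets reordered, and anything resembling solvent is out.

What could fool me? A curve that never levels off can fit beautifully with a vague KD, so I will extend it, compare confidence intervals and accept ties. Tweezers can quench or aggregate, so I need total intensities, a free-dye control and an aggregation check.

This approach has little track record, so I will confirm with full-length pull-downs wherever the bead control passes. Even then, I will have shown only that binding is prevented in vitro.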